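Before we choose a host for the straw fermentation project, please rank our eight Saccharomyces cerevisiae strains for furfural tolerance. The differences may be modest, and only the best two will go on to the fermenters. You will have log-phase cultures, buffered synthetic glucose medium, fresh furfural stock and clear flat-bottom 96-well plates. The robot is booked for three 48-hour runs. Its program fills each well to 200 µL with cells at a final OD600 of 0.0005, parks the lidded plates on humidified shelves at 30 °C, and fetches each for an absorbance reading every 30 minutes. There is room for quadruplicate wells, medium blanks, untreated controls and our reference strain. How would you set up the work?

Nothing in the robot's program mixes the wells. At an OD600 of 0.0005, I am seeding only a thousand or a few thousand cells per well, and they will settle and probably grow as separate microcolonies on the bottom. Light passes between such patches, so absorbance will depend on how each strain clumps and spreads as well as on its biomass. If furfural leaves fewer founders growing, treated wells will be patchier than untreated ones, and normalization will not cancel the error. I cannot predict its size, but it could reorder similar strains consistently across all three runs.

Furfural is also volatile enough to move between wells under a shared lid, which risks dosing my untreated controls. An airtight film is unattractive because fermentation gas could lift it, so separating doses makes more sense. Water loss worries me less on humidified shelves, and the buffer should limit pH drift. The small inoculum will make furfural more potent, since there are fewer cells to detoxify it, but all strains face that challenge, and a dose range accommodates it.

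I will have the plates shaken from the start, on the shelves if possible and otherwise before every reading, confirming beforehand on a spare plate that the setting gives the same absorbance as pipette resuspension for every strain. I will also give each furfural concentration its own plate, using 0, 0.5, 1 and 1.5 g/L, with all eight strains and the reference in randomized quadruplicate wells alongside matching blanks. For each strain, I will divide the blank-corrected area under its growth curve by its untreated value and average across doses, treating the three runs as the replicates. The two highest scorers go to the fermenters.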